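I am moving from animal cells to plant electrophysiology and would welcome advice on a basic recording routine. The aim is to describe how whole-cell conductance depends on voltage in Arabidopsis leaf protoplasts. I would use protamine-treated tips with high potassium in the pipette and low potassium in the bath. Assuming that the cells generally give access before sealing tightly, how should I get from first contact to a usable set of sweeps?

Start with the amplifier commanding 0 mV before you touch the cell, and leave it there for about ten minutes after break-in. The negative hold familiar from animal cells can cost you these recordings, because without a gigaseal the inward current often keeps increasing until the protoplast is lost. At 0 mV, it usually decreases and settles. The evidence is informal and the mechanism is unexplained.

While you wait, check access with small steps. Do not take a tiny holding current as a sign of quality, since a leaky seal also passes little at this voltage. Follow background conductance instead, using a brief ramp after a strongly positive step. A steady background approaching half the maximum conductance can be acceptable, but abandon cells in which it keeps growing or swamps the gated current.

Most of the voltage-dependent conductance is active at this command, so ordinary leak subtraction would take away part of what you want to measure. Once the cell has settled, collect unsubtracted sweeps, going back to 0 mV for 20–30 seconds after each.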